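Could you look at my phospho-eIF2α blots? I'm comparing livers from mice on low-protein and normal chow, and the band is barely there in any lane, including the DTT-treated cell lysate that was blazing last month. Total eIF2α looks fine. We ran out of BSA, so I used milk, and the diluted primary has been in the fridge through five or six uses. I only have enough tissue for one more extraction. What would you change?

My bet is the reused primary, since your DTT control faded too. Milk may contribute, and the control could have lost phosphate through repeated thawing. Save the tissue until the control works again.

- Run duplicate strips of old and freshly made DTT lysate (2 mM, 30 minutes), plus existing liver extract. Block in borrowed BSA, then compare old primary with fresh, typically 1:1,000 in 5% BSA/TBST overnight at 4°C.
- If fresh primary restores the bands, rerun your existing extracts. If only fresh lysate works, your stored samples have deteriorated. If nothing works, try new antibody stock, secondary and ECL.
- If you must re-extract, homogenise the liver straight from frozen in cold RIPA with protease and phosphatase inhibitors, boil some immediately in sample buffer, and freeze single-use aliquots.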